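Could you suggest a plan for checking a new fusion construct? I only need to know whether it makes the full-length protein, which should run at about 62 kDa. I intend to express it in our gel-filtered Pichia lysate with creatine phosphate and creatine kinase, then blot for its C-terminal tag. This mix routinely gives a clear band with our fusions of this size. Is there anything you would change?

Run the construct in your existing mix and look for a tagged band at 62 kDa, beside a size ladder, a known positive and a no-template control.

The energy source deserves another look when yield is limiting. Crude Pichia lysate makes about twice as much green fluorescent protein with fructose-1,6-bisphosphate as with creatine phosphate, an advantage you would miss by screening only filtered lysate. Your system already gives clear bands, however, and doubling a band's intensity would not change what it says about length. Go ahead with filtered lysate and creatine phosphate.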